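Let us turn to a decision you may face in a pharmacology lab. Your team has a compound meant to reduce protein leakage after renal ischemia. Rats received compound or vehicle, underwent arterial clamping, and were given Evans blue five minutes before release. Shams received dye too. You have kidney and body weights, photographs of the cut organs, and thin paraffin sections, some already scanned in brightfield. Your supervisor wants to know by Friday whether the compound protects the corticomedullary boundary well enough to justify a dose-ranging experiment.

That decision needs a measurement that can detect leak in the vehicle group. Blue on those scans cannot be trusted to do so. Dye that has left the circulation can go unseen in thin sections, while blood arriving after the injection remains blue. A compound that worsened reflow could therefore reduce the blue area and look protective.

Have spare sections immunostained for albumin, with peroxidase quenched and with no-primary and DAB-only controls on injured tissue. For each rat, work out the percentage of boundary tubules showing albumin in the lumen or throughout the cytoplasm. Leave out vascular contents and fine reabsorption droplets. Compare those percentages between treatments.

Next, inspect adjacent unstained slides for blue red cells. Where capillaries have no color, blood probably never returned, and you cannot credit the compound with preserving that barrier. Recommend going forward if albumin staining falls in tissue that did reperfuse.

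This warning about the dye rests on sparse observations, so see whether gross color and kidney weight relative to body weight agree with your antibody scores.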